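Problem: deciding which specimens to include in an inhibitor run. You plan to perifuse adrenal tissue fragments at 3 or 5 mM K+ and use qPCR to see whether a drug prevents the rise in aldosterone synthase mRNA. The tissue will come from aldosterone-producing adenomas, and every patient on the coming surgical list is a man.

Solution: Include them all. Donor sex is an obstacle with mouse adrenal fragments, where males show no detectable induction at 5 mM K+. Your material is human adenoma, and such fragments from men do respond to that concentration.

Divide each tumor between 3 and 5 mM, with and without drug. Calculate CYP11B2 induction as 2^(−ΔΔCt) against the matching 3 mM fragments, confirm the vehicle response as you would in any inhibition assay, and compare drug with vehicle within each patient. Go ahead with the scheduled specimens.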